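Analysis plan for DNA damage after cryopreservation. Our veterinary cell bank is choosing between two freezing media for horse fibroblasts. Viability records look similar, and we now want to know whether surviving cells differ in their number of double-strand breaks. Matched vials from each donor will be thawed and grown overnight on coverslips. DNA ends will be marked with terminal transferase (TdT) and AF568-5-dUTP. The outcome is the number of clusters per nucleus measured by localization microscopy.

The decisive choice is to keep dye nucleotide in excess and label for about 12 hours. A one-hour apoptosis stain rich in natural dNTPs loses individual signals, probably because TdT adds those nucleotides much faster and builds some tails with no fluorophore. Image analysis cannot recover such ends.

1. We will pre-extract, fix and wash the cells.
2. Each coverslip will receive about 100 µL of TdT buffer with 50 µM dye-dUTP, 10 µM total natural dNTPs and about 4 µL of TUNEL kit enzyme.
3. The reaction will run for 12 hours at 37 °C in a dark, thoroughly humidified chamber.
4. Three PBS washes and 30 minutes of blocking will precede any EdU click reaction and antibody staining.

This recipe rests on limited, qualitative evidence, and the best dNTP level is unsettled. Before comparing media, we will vary dNTP concentration and duration on identically damaged fibroblasts. We will adopt conditions where background-subtracted cluster counts plateau and no-TdT counts remain low, giving cluster number priority over brightness.

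TdT also marks other free 3′ ends, including those at replication sites. We will therefore measure overlap with Ku or MRE11, using an antibody validated for horse. One hour of 200 ng/mL neocarzinostatin should increase overlap, whereas four hours of 1 mM hydroxyurea, which stalls forks with little breakage, should not.

To allow for crowding, we will randomly reposition one channel's clusters within each nucleus 20 times. Observed overlaps will be divided by the mean randomized number, so that 1 indicates chance, and each treatment will be compared with untreated cells.

Finally, we will compare background-subtracted counts between media within each donor, using identical labelling conditions. We will describe these as detected sites, because the fraction of true breaks captured is unknown.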